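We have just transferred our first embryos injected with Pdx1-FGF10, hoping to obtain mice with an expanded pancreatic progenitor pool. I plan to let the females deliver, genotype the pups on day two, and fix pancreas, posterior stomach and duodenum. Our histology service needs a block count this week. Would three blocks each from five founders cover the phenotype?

Budget five more blocks per animal, one for each lung lobe, and collect at E18.5. Expect about half your founders to have severe lung malformation, which could kill them before you genotype.

Although Pdx1 maps usually omit lung, the early organ expresses it faintly. FGF10 apparently keeps those cells from moving on, turning passing promoter activity into a lasting source of growth factor.

Open every chest and look for enlarged lobes with widely separated terminal branches. Embed all lobes individually regardless of appearance, because the defect may involve just one. Save some of each for transgene-specific RT-PCR, and request in situ hybridization at multiple levels to find small producing clusters. Process nontransgenic siblings identically as your negatives, and keep other FGF10-responsive foregut organs, which have not been shown to be spared.

Five founders give about a 97% chance of at least one affected lung, though the underlying frequency is only rough. Repeat cases point to the construct. Add an FGF10/PDX1 double stain, since lingering PDX1 would support the still unproven mechanism.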